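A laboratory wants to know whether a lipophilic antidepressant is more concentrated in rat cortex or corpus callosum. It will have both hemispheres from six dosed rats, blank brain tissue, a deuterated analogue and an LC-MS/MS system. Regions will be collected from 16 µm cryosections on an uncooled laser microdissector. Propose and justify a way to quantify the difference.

Model answer: Standards can be mixed in only once the specimens have been cut and collected. Such additions track later losses, but say nothing about analyte already destroyed or never freed. Where that deficit depends on the material, it distorts comparisons.

Myelin-rich callosum might, for example, surrender less drug than cortex, falsely suggesting a preference for grey matter. This is conjecture for brain, but microdissection can under-measure lung and its lesions so differently that their order flips, probably through instability or poor extraction.

Calibrators in blank tissue and the deuterated analogue are therefore insufficient alone. Microdissect one hemisphere of each rat, and hand-dissect the matching regions from the other for conventional homogenization, trimming grey matter from the callosum. Estimate each region's recovery as the geometric mean of the six microdissection-to-homogenate ratios. Divide each region's values by its own recovery, and compare them using intervals that include the uncertainty of both corrections.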